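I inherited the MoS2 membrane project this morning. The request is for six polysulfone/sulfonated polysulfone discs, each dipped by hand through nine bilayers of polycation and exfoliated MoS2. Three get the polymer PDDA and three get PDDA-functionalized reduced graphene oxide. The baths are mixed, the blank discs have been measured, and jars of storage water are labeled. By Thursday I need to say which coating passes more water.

Those jars have to wait a little. If I immerse the coatings without ever drying them, they may partly lift off, and I could mistake exposed support for a fast membrane. After the last rinse I will put the discs at 60 °C for 10 minutes, then into water. I must stop there, since dehydrating the support collapses its pores. That should cost roughly a fifth of the permeability with the nanosheet polycation and twice that with plain PDDA. The adhesion gain has only been judged by eye, so I will watch dried and undried scraps for peeling.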